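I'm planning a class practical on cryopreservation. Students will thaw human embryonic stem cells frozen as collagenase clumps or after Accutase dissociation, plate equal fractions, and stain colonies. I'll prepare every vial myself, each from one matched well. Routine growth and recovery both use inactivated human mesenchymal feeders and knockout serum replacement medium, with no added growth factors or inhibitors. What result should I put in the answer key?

Uneven harvesting by beginners would be the obvious worry, but you are preparing all the vials.

The exercise invites a textbook prediction under conditions the textbook doesn't describe. Advice based on each individual's chance of surviving may not predict total output, which also depends on how many separate units you start with. The balance can shift with the surroundings. Here a whole clump founds one colony at best, whereas its dispersed cells have many small chances. A key saying that clumps win could therefore penalise students for correct work.

On these feeders without added bFGF, expect more colonies from the Accutase vials, even with no ROCK inhibitor. Greater numbers and more even DMSO uptake are plausible reasons, but the evidence is thin, and your two groups differ in enzyme as well as aggregate size. Give a direction in the key and no ratio.

Rehearse once with your line. Seed triplicate wells, count undifferentiated, alkaline phosphatase-positive colonies at about day 12, and divide the mean by the fraction of a vial seeded per well. Make sure nobody adds bFGF to help the thaw, since here it suppresses single-cell recovery.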